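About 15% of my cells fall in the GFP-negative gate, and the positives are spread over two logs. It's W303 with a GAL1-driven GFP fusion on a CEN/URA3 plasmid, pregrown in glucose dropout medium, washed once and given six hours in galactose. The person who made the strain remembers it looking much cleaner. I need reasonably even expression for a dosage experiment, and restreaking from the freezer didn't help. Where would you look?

I'd look first at plasmid loss and copy number. Even under selection, CEN cultures commonly contain 10 to 20% plasmid-free cells living on leftover Ura3, while others carry extra copies. Restreaking won't change that. The glucose pregrowth probably adds much of the spread, because cells escape repression at very different times.

Grow overnight in uracil dropout with 2% raffinose, keep the culture below about OD 0.5, then add galactose to 2% for three to four hours. Run your current protocol alongside, with an untagged control, and gate on singlets of similar size. Also plate about 200 cells on YPD and replica plate to uracil dropout. If roughly 15% fail to grow, plasmid loss accounts for your negatives. If raffinose removes them, it was repression.

For a dosage experiment, I'd start integrating the construct now and confirm a single copy. If that strain is still uneven after raffinose pregrowth, compare it with GFP alone, since the fusion may be toxic or unstable.

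Avoid setting the dose by lowering galactose, which tends to change the fraction of cells that switch on. An estradiol-responsive activator such as GEV gives graded expression from your existing GAL1 promoter, even in glucose.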